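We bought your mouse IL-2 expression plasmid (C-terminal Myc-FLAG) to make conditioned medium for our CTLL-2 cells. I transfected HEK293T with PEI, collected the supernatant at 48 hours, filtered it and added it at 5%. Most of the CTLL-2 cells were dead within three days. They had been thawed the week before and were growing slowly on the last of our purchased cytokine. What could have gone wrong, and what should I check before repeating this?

Most likely, already stressed CTLL-2 cells received too little IL-2. They recover slowly from thawing and die quickly when it runs short. IL-2 generally tolerates C-terminal tags, so Myc-FLAG is a less likely cause.

I'd check these in order:

1. Establish healthy cells. Buy more recombinant IL-2 and thaw a fresh vial into about 100 to 200 U/mL, in complete RPMI with 10% serum and 50 µM 2-mercaptoethanol. Split every two to three days, staying below roughly 200,000 cells/mL, and allow two to three weeks for recovery.
2. Measure any remaining supernatant by mouse IL-2 ELISA, aiming for about 10 to 20 ng/mL in the final culture. If it is low, repeat the transfection with a GFP control well, harvest at 72 hours and use a low-binding filter. An anti-FLAG blot of lysate and medium will distinguish poor expression from poor secretion.
3. Test activity and toxicity together. Wash healthy cells and run twofold supernatant dilutions from 20%, alongside no IL-2, recombinant IL-2, and recombinant plus 5% supernatant. Read viability at 48 hours. Death in the mixture suggests toxic carryover, so replace the medium the morning after transfection. Growth only at higher percentages means you underdosed.

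If IL-2 is abundant but inactive, stay on recombinant and send us the results. Otherwise, freeze single-use aliquots at -80 °C and titrate each batch.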